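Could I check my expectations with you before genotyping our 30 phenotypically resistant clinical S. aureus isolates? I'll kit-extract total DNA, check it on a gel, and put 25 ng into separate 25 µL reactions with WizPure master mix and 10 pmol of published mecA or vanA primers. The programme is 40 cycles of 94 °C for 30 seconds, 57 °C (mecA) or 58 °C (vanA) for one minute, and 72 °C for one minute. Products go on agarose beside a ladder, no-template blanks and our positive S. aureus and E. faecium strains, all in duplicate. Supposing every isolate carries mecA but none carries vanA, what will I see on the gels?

I'll first check whether the reactions have what they need. With a genome of about 2.8 Mb, 25 ng of S. aureus DNA is roughly eight million copies, which is ample. Ten picomoles in 25 µL gives 0.4 µM primer, the annealing temperatures are reasonable, and a minute of extension suits the usual diagnostic products of up to about a kilobase.

Could a blank vanA lane simply mean a failed reaction? Staphylococci can be hard to lyse, and extracts can carry inhibitors, but you are checking the DNA on a gel, and a mecA product from the same extract will show that it amplifies. The E. faecium control, provided it is a vanA strain, tests the vanA primers and programme. Between them, those checks leave little room for a technical false negative.

I also wonder about 40 cycles, which is more than this much template needs. The true products will plateau earlier, and the extra cycles may bring up primer-dimer or faint nonspecific bands. To change a call, though, an artefact would have to run at the expected product size. Primer-dimers generally run below 100 bp, and contaminated reagents should show up in your blanks, so I see no reason to alter the programme.

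I expect all 30 isolates to give a clear band at the published mecA product size in both duplicates, level with the positive S. aureus control. On the vanA gel, only the E. faecium control should give the expected band, with none in the isolate lanes. The no-template blanks should have no specific product in either assay, though they may show a faint primer haze near the bottom. I would score that as 30 mecA-positive, vanA-negative isolates.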